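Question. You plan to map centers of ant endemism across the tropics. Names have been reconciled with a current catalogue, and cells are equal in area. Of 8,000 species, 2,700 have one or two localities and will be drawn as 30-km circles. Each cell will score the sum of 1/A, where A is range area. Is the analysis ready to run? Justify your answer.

Model answer. Synonyms posing as rare species are the obvious concern, but the names have been reconciled.

More troubling is that the score depends on how much evidence each case has. When something incidental raises a score, cases can win on that alone. In brain imaging, if an accuracy measure penalises blurring, a smoothing method that follows anatomy can beat a rival just by blurring less.

Here the incidental advantage is having few records. A circle covers 2,827 km², so an ant collected once outweighs one mapped over 100,000 km² by 35 times, even if their true ranges are equal. Collecting sites will be mistaken for centers of endemism.

The weights first need damping that reaches the range sizes these ants might really have. A floor of two circle areas still leaves an 18-fold advantage, whereas 1/(A + 60,000 km²) leaves 2.5-fold. Start there, but since the constant is unvalidated, also map 0, 5,000, 15,000, 30,000 and 120,000. Adopt the lowest that largely removes circle-sized spots without erasing well-documented small centers.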